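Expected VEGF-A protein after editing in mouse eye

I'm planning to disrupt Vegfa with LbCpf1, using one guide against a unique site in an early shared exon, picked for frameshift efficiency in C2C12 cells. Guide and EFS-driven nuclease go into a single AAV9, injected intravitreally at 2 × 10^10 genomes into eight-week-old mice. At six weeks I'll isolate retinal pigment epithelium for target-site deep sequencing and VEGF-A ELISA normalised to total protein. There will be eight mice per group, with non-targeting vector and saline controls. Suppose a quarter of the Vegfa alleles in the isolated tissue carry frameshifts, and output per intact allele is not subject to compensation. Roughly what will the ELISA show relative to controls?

Frameshifts in an early shared exon should eliminate essentially all VEGF-A isoforms from the affected alleles. Without compensation, the remaining three quarters keep their usual output, and sequencing and ELISA sample the same tissue.

Could six weeks of nuclease expression cause enough off-target cutting to shift this? Those mutations would have to alter VEGF-A production in a substantial fraction of cells. With a unique target and LbCpf1's low tolerance of mismatches, that is unlikely, and rare edits elsewhere would barely move a tissue average.

Expect VEGF-A per unit total protein to be roughly 75% of control levels, a fall of about a quarter.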